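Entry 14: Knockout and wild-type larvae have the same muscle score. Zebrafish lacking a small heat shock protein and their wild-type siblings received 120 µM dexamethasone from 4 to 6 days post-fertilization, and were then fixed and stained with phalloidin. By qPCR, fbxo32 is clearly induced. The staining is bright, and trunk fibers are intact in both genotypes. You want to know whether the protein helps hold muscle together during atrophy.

Likely cause: Resting larvae probably swim too little to tear weakened fibers, so direct fixation can hide a genotype difference.

Remedy: Repeat the treatment, ending with 1 hour at 39 °C to stimulate swimming. Keep the larvae awake throughout, then anesthetize and fix promptly. Include vehicle and unheated groups for each genotype, and count detached fibers blind. These settings have limited support, so pilot them until treated wild types show mild damage and vehicle controls stay nearly intact. Confirm that both genotypes swim comparably, and report susceptibility to detachment under heat challenge.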